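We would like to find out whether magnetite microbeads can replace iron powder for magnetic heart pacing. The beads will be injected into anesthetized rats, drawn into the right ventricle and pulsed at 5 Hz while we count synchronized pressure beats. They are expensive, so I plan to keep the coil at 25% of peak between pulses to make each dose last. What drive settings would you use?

Use square pulses, 40 ms on and 160 ms at zero field, once the beads are collected. With iron particles in rats at this rate, a 25% baseline almost eliminates capture despite leaving enough particles, so it could make usable beads look worthless.

Magnetite needs its own check. Run your baseline first, then remove it without adding beads. Improvement settles the matter, but equal or poorer capture does not, since capture fades anyway. Unless a comparison in separate, freshly loaded rats favors your baseline, leave it off and budget for washout and only seconds of pacing.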